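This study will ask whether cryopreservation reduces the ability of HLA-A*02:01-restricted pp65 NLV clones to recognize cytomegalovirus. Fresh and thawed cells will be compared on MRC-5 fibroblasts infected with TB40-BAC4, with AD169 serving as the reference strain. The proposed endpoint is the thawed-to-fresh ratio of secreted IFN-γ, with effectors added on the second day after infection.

The ratio is meaningful only if fresh cells respond to TB40-BAC4. An AD169 response will not establish this, since the same clone can yield background IFN-γ when first added 48 hours after TB40-BAC4 infection. Because outcomes are inconsistent across laboratories, and engineered effectors respond to TB40 in continuous co-culture, a preliminary plate will determine the schedule.

Fresh cells will be added at 0 or 48 hours to uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets, with dose matched across arms. Undiluted supernatants will be assayed after 24 and 48 hours of contact. An HLA-C*07:02-restricted IE-1 CRV clone will verify that infected targets are recognizable. To strengthen that control, targets will receive 300 U/mL IFN-γ for 72 hours and be washed before infection.

A condition will qualify when the controls work and the pp65 response to TB40-BAC4 clearly exceeds the uninfected replicates. Should none qualify, extended continuous co-culture, higher-avidity clones and another dose will be tried individually. Background-subtracted ratios will be calculated only under a qualifying condition, fixed before any thawed cells are tested.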